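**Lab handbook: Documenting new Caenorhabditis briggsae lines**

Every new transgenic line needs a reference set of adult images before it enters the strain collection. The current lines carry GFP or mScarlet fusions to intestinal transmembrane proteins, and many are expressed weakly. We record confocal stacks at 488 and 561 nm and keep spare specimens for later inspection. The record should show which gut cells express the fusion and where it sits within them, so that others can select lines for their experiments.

Live images alone can mislead, because gut granules emit their own light and hide weak fusions. In C. elegans, a short exposure to very hot water removes almost all of this at both wavelengths and generally preserves membrane-anchored tags. That finding rests on small image sets, so treat its use in C. briggsae as unproven until step 6 is passed. The handling details are starting values.

1. **Check where the tag resides.** Proteins anchored in plasma, nuclear or autophagic membranes are good candidates. Document soluble, peripheral membrane, nuclear interior and mitochondrial fusions live, including those of the inner mitochondrial membrane, because they fade or lose their organization.
2. **Wash day-one adults in S medium without anaesthetic.** Levamisole can produce elongated nuclei during fixation. Leave a minimal volume in a 1.7 ml polypropylene tube so that the hot water is barely cooled.
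3. **Add about 1 ml of water preheated to 95°C.** This step removes the granule signal, and fluorescent proteins can withstand it. Test a range from a few seconds to a minute, and use the shortest effective time to spare the tag.
4. **Cool at once and return the settled worms to S medium.** This keeps the exposure consistent.
5. **Mount on a grooved 10% agar pad and seal with beeswax.** The grooves hold the nearly straight worms, and trimming the pad smaller than the coverslip leaves room for the seal.
6. **Image tagged and untagged animals, both fixed and live.** Use 3 mM levamisole for the live ones, and one session with unchanged acquisition and display settings. Untagged mean gut intensities should give (fixed − background)/(live − background) far below one. Tagged animals must match in both intensity and pattern away from granules, since fluorescence can outlast correct localization.
7. **File live images for anatomy.** Heat rounds the lumen and seems to collapse the excretory canal.
8. **Keep spares at 4°C with sodium azide.** C. elegans specimens change little over six months, but recheck ours before relying on them.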